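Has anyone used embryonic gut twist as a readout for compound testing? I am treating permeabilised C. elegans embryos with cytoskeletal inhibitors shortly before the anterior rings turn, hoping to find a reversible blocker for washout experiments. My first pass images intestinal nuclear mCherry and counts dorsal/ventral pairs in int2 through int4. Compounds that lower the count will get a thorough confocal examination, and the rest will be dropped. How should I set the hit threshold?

The detail that matters is that compounds get dropped on nuclear position alone. Two nuclei can lie dorsal and ventral while their cells still occupy the left and right sides. In netrin mutants this makes nearly complete failure seem mild, and a good blocker could be overlooked in the same way. Examining hits later cannot recover it. The size of the error under drug treatment is unknown, so use membranes in the first pass.

1. Use embryos carrying an intestinal membrane reporter and a differently coloured reporter for all membranes.
2. Start confocal imaging before rotation begins at around 340 minutes. Note each ring's left and right cells, and repeat at intervals of about eight minutes.
3. Score at roughly 395–440 minutes, before movement. Confirm that window in permeabilised, vehicle-treated embryos, and match by stage because inhibitors may delay development.
4. Make transverse slices of the three rings between the four-cell int1 and the germ-cell-associated int5, both of which rotate little.
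5. Locate the midlines from the ventral neurons and the hypodermis lying between the two dorsal muscle quadrants. If a compound destroys those landmarks, mark the embryo unscorable.
6. Record any second ring with three or four cells as an intercalation defect, in its own category.
7. Trace both borders between each ring's cells. A rotated ring has both displaced in the same direction, with one cell centred dorsally and one ventrally. Borders still near the midlines mean no rotation, wherever the nuclei sit. One wandering edge is not enough.
8. Enter direction separately. Normally the right cell advances beneath the left dorsal muscles while the left cell crosses the ventral neurons. The opposite movement is a reversal.

Run unc-6 or unc-40 embryos as a positive control, expecting int3 and int4 to fail nearly every time. Then set a threshold for each ring against your vehicle controls, some of which will be incomplete. Do not extend these rules to the posterior rings, which turn later.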